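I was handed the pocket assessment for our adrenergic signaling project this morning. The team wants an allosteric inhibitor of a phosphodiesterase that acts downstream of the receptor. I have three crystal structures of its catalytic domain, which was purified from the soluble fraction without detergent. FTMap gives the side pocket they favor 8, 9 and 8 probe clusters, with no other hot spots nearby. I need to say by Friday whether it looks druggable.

I should apply the normal 16-cluster benchmark and report this pocket as weak. I would set that benchmark aside for an allosteric cavity inside a GPCR's helical bundle or on its intracellular face. Potent ligands can bind there at much lower counts, so I would shortlist by top-three rank in FTMap or FTSite. But the receptor is only background here. What I am assessing is a soluble enzyme, the kind of protein the benchmark was built for. All three structures fall well short, so I will give the pocket low priority.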